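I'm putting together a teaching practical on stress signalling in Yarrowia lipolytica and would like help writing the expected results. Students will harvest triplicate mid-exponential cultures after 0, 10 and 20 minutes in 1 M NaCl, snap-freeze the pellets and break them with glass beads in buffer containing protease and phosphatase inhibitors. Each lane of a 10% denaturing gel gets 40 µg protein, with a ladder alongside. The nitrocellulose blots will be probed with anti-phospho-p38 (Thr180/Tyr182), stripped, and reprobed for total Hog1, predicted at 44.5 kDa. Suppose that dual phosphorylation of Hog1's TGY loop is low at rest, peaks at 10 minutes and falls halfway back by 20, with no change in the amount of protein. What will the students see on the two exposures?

The first antibody responds to a doubly phosphorylated TGY loop, so I ask whether something other than Hog1 could supply that signal. It was raised against mammalian p38, but Hog1 is the yeast counterpart and the loop is well conserved. Other similarly sized yeast MAP kinases generally carry TEY. To mislead, one would have to cross-react strongly, migrate with Hog1 and respond to salt. That seems unlikely, and without Hog1 phosphorylation I would expect only faint background.

Could leftover antibody distort the second exposure? Incomplete stripping would make the 10-minute lane look heavier, but proper stripping should leave little, and exposing the stripped membrane with substrate would reveal it.

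I expect the phospho-p38 exposure to show a band near 45 kDa that is faint or absent at zero, strongest at 10 minutes and roughly half as intense at 20, provided the exposure is unsaturated. The total Hog1 exposure should show a band at the same position with about equal intensity in every lane, without an obvious mobility shift on this gel. The phospho-to-total ratio will rise and then fall halfway back, showing transient activation of a constant amount of protein.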